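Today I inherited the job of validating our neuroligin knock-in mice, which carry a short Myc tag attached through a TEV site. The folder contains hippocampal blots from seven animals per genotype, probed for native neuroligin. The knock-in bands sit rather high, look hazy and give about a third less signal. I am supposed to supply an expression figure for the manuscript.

Can I equate that signal with amount? Only if tagged and native neuroligin blot equally well, and nothing here shows that. A small tag could produce both the haze and the shortfall. Redrawing my boxes won't settle it, but cutting off the tag should.

I need fresh lysates with no SDS, boiling or cysteine-alkylating inhibitors. Every animal gets a TEV tube and a matching mock tube, including the wild types, whose signal should not budge. I'll pilot one part enzyme to fifty parts protein by mass for an hour at 30°C, in pH 8 buffer with 1 mM DTT. I'll push further until Myc is gone and one band sits near wild type.

Then I'll denature, run the four conditions side by side, probe the retained portion and normalize whole band regions to loading. I'll calculate knock-in over wild-type means for both treatments, with intervals across mice. The cleaved ratio is my answer, even if it stays low, and I'll cross-check it by staining sections. For now, the draft will say that abundance is unresolved.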